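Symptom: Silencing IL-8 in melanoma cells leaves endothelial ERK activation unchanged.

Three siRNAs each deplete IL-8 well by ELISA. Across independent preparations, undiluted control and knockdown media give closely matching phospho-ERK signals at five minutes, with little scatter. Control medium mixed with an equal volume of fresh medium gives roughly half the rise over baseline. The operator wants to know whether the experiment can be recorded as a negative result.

Assessment: The negative reading is sound. A successful knockdown can go unnoticed when conditioned medium is strong enough to hold the responding cells at their ceiling. In that case, the control signal persists as the medium is diluted, and the two media must be compared at a shared dilution below the plateau. In this experiment, halving the medium roughly halves the response. The assay is already sensitive to the amount of stimulus, so losing a major activator should have been visible.

Action: Keep the undiluted comparison. Normalise phospho-ERK to total ERK, calculate the difference between knockdown and control across the independent preparations, and give its confidence interval. Include the ELISA values and the half-strength result, which show that depletion worked and that the readout could fall. There is no reason to repeat the work at 1:20, where little signal would remain.

Conclusion to record: IL-8 depletion has no detectable effect on early ERK activation under these conditions. A small contribution within the interval remains possible, as do effects on other readouts. Move on to other candidate factors.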